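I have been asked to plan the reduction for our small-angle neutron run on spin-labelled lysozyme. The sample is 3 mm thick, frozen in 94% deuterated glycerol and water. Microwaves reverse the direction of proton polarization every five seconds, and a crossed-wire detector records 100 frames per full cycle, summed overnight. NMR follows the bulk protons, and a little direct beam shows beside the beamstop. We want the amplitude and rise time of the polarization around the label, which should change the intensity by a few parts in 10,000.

That sliver of beam falls on a wire detector whose frames are synchronized with my microwaves. Such a detector can have its own frame-locked modulation, roughly 7 × 10⁻⁴ per pixel, with a phase that shifts between rows. Evenly lit rings largely average it out, but a bright spot spreads its modulation along the wires, where it could cancel my low-Q signal. Neither longer counting nor removing the cycle mean will help, so above all I need a cycled blank.

1. I will inspect the image and minimize the leakage.
2. I will measure matched solvent with identical microwave cycle, trigger, frames, geometry and beamstop, to comparable statistics.
3. I will not normalize frames by the spot. For this sample, ΔT/T ≈ 0.1ΔP, so an NMR polarization change of 10⁻⁴ means a transmission change of only 10⁻⁵. Dividing by a much larger wobble would imprint it on every Q.
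4. With both runs on one scale, I will form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each, where k is the frame and the brackets denote the cycle mean.
5. I will calculate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), with M = 100. I need both because signal and artefact may differ in phase. Further harmonics go in only if the residuals demand them.
6. I will map atan2(S,C) over bright pixels, looking for regular steps between rows. Radial averages from rows through the spot should match those from strips avoiding it.
7. At each Q, I will subtract the blank's C and S from the sample's, then fit amplitude and rise time. This assumes that the detector behaved alike in both runs.
8. Separately, I will fit the sample's Z with the signal model plus a smooth background in Q and time, including polarization-dependent incoherent scattering constrained by NMR. Any disagreement becomes my systematic uncertainty.

The size I am assuming rests on one detector. If our blank proves negligible beside the signal, I can skip subtracting it.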